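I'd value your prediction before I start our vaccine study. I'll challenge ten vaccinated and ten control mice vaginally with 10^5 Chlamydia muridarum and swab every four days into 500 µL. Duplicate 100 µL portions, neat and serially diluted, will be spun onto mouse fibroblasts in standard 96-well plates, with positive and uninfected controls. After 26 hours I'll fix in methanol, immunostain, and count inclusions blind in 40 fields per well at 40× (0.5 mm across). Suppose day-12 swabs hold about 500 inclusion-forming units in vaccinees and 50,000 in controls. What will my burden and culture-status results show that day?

A field 0.5 mm across covers about 0.196 mm², so 40 fields cover 7.9 mm², roughly a quarter of a 32 mm² well. Each well receives a fifth of the swab, so a neat count represents about 5% of its contents. One inclusion across both duplicates corresponds to roughly 10 inclusion-forming units per swab.

The first concern is that partial scanning could score a positive vaccinee as negative. A 500-unit swab delivers 100 units per well, giving about 25 counted inclusions, or 49 across duplicates. The chance of seeing none is negligible, even with moderately uneven settling. Missed positives become important only at a few tens of units per swab, well below this burden.

The second concern is that the groups will be read at different dilutions, so losses may not cancel. Controls deliver 10,000 units per neat well, or about 60 inclusions per field, and are better counted at 1:10, giving about 245 across 40 fields. Vaccinees will be read neat, with more mucus and possibly neutralising antibody present. However, secretions are already diluted in the collection medium, and suppression would have to reach roughly twentyfold before negative cultures became at all common. A modest effect could inflate the ratio somewhat, and would show as disproportionately high pooled counts in the diluted vaccinee wells, but is unlikely to change the conclusion.

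Day 12 should therefore show about 500 inclusion-forming units per swab in vaccinees and 50,000 in controls after correction for area, volume and dilution, a roughly hundredfold or 2-log reduction. Provided individual animals lie reasonably near those values, all ten mice in each group will be culture-positive. The vaccine effect will appear in burden, with no difference in culture status that day.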